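The zebrafish reporter mpeg1:mCherry is meant to make macrophages countable by turning them red. At larval tail wounds it colours some neutrophils too, so blocking neutrophil recruitment can seem to reduce macrophage numbers as well.

On western blots, c-Jun is used to reveal nuclear debris among isolated mitochondria. Some cells keep c-Jun in their mitochondria, however, and the band persists however carefully the preparation is repeated. Both markers reproducibly report more than their intended target.

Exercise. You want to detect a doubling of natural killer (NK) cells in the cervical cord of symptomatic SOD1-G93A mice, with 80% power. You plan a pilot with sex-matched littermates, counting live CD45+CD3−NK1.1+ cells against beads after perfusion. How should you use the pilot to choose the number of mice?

Solution. The calculation inherits whatever the defining marker picks up, and replication cannot remove misidentified objects. Here the counterparts of red neutrophils and mitochondrial c-Jun are myeloid cells. You could size a study perfectly and detect an increase in the wrong lineage.

Microglia and CD45-high F4/80+ cells can be NK1.1-positive in this cord. Studies disagree, so make the pilot test for it. Separate those cells using CD45, CX3CR1 and F4/80, and measure their NK1.1. Then count nonmyeloid CD3−NK1.1+NKp46+CD49b+ cells, and calculate group size from that population's control mean and variation between mice.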